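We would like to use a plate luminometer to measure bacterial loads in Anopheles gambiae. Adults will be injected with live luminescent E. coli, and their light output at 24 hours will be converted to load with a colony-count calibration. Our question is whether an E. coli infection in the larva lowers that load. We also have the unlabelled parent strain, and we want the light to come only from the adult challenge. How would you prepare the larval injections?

Use the unlabelled parent strain, alive. Heat-killing the larval dose would also keep it dark, but could remove the difference you hope to read. In this mosquito, heated E. coli has almost no effect on adult loads, against a fall of roughly 60–80% with live cells and about 60% even with undegradable microspheres.

Inject early fourth instars in the mesothorax with about 34,000 colony-forming units in 69 nL of LB. Rear untreated and broth-injected larvae alongside them, keeping any heated group as a comparison. Give five-day-old adults the luminescent strain in the thorax, and compare calibrated loads within each sex the next day.

Is that certain to show up on your instrument? The effect of live larval infection on adult load is dependable in this species. The percentage refers to bacterial numbers, though, so judge it from your calibrated values rather than raw light. Unlabelled larval bacteria can also carry over unseen, so a dim adult is no proof of immune memory. Run the live treatment and report a drop as immune activation across life stages.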